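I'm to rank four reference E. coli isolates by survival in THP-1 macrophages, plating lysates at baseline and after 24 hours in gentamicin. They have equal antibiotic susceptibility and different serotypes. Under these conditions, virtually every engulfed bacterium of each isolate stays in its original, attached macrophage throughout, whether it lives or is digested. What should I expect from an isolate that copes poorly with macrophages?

I'll be inferring fate from the number found in one compartment. That can mislead when groups leave the compartment at different speeds, since departure lowers a count just as death does. In this assay, an isolate that often came out alive would be killed by gentamicin and look well cleared, even with normal bulk macrophage viability.

But that needs appreciable exit, and all four of these stay where they are engulfed for the whole experiment. Release is therefore low and similar, and differences in retention reflect growth and death inside the cells.

A poor survivor should yield a smaller fraction of its starting count. I'll keep the gentamicin on, wash, lyse and plate as usual, and rank the isolates by final count divided by baseline.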